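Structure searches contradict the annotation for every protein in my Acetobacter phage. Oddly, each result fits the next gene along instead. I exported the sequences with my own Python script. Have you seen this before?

This pattern is typical of an off-by-one error, most likely in your export script. If the result for gene 10 fits gene 11, the record labeled 10 probably contains protein 11. The annotation and the searches may both be fine.

To confirm it, take the first, a middle and the last protein in your exported FASTA and compare them by eye with the translations under the same locus tags in the original GenBank file. The first and last are especially revealing, because a shift often leaves one missing, empty or duplicated.

I'd look for these causes, in order:

1. Names and sequences were collected in separate lists that fell out of step. An extra name at the start or a skipped first sequence shifts everything, and zip silently drops the leftover. Take the name and sequence from the same CDS feature in one loop.
2. Gene numbers starting at 1 were used as Python indices, which start at 0. That fetches the next protein every time. Look sequences up by locus tag instead.
3. A homemade parser updates the header and sequence at different times, so it writes the previous name with the current sequence. Biopython's SeqIO avoids this.
4. If the FASTA is correct, the shift happened when jobs were named or results were joined to the annotation. Merge on identifiers rather than row order, remembering that gene_10 sorts before gene_2 as text.

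The quickest clean fix is to use the protein FASTA from your annotation tool, usually the .faa file, or export each CDS's locus_tag and translation together with Biopython. Add a check that the counts agree and every sequence matches its source.

You probably don't need to repeat the structure predictions. Match each model's sequence to the correct protein, relabel it, and run only those that were dropped. Also recheck any primers or constructs designed from the old export, since they may target the neighboring gene.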